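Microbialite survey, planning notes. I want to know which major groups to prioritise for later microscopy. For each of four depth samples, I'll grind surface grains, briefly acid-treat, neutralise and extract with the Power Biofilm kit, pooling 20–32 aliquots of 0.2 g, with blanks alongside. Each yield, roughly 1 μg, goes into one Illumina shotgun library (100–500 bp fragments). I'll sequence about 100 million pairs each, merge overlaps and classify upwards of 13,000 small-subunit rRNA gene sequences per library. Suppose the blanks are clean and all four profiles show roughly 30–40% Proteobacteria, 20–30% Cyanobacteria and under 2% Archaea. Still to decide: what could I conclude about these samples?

I could conclude that Proteobacteria and Cyanobacteria are major groups in all four samples, together supplying roughly 50–70% of the rRNA gene sequences, and that Archaea are a minor component of the recovered DNA. The two bacterial groups get priority for microscopy.

The counts easily support this. With 13,000 sequences, sampling error on a 30% share is roughly one percentage point at 95% confidence. Pooling 20–32 aliquots averages over patchiness among grains, clean blanks argue against reagent contamination, and shotgun sequencing avoids the primer mismatches that can hide Archaea in amplicon surveys.

Could a single library per sample have skewed the proportions enough to matter? About 1 μg is ample input, requiring little or no amplification, and fragmentation to 100–500 bp samples rRNA genes from all these groups in much the same way. Size selection and GC bias might move shares by a few points, but lifting Archaea to the level of either leading group would take a bias of more than tenfold. Nothing in this preparation should do that, so extra libraries would not change my choice.

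I'll report the figures as approximate shares of rRNA genes, which is sufficient for this ranking. For microscopy, I'll start with chlorophyll and phycobilin autofluorescence for Cyanobacteria, then use FISH probes for the most abundant proteobacterial classes, with a general DNA stain to show how both sit among the grains.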